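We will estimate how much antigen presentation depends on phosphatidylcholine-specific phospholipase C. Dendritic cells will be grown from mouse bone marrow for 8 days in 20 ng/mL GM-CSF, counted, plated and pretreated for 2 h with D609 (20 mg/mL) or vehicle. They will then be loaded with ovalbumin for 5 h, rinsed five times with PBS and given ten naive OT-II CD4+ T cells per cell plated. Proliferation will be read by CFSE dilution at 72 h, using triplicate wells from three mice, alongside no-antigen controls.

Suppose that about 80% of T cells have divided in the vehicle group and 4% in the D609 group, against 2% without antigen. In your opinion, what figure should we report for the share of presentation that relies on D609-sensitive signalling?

Let's put the tempting arithmetic up first. Subtracting background, we have 78 points of response falling to 2, or about 97% inhibition. To attribute that to signalling, we need comparable numbers of living dendritic cells in both groups.

Now we convert the dose. D609 is about 266 g/mol, so 20 mg/mL is 75 mM. Usual working concentrations are roughly tens of micrograms per millilitre, putting us several hundred to a thousand times higher. Two hours in that much amphiphilic xanthate salt will very probably kill most of the cells.

Would our design reveal that? We count before treatment, so losses go unnoticed. Five rinses limit drug carryover to the T cells, but also remove dead and detached dendritic cells. With almost nothing left to present ovalbumin, we would get near-background division whether or not the phospholipase matters.

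So we should report no figure, because the 4% most likely reflects toxicity. Let's check whether 20 µg/mL, about 75 µM, was intended, then titrate around that, measure viability after loading and washing, and replate equal numbers of live cells. An OVA 323–339 peptide control will then help us separate impaired processing from a general inability to stimulate T cells.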